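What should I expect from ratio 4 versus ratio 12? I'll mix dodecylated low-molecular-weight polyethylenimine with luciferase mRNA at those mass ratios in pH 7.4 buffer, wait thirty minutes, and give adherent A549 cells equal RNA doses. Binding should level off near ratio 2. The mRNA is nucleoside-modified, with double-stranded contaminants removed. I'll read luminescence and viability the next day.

**Best answer:** Innate sensing of the RNA is an unlikely source of any difference, since you're using the same dose of purified, modified transcript.

Notice instead that one mixture has little carrier beyond what binding takes. Keeping particles dispersed can take more than capturing their cargo does, and those that clump probably settle onto the cell layer, delivering a larger dose.

Your ratio 4 is only twice the binding threshold, where aggregation can persist. It may well be brighter and more toxic than ratio 12, despite having a third of the polymer.

Near-complete encapsulation and a zeta potential above +40 mV won't exclude this, so measure diameter before predicting viability. Do so after the full thirty minutes, and ideally in medium too. If ratio 4 is micron-sized, remake it at about pH 5.4 with identical amounts, alongside buffer-only and polymer-only controls. Smaller particles with recovered viability would implicate aggregation. Then choose among the dispersed, well-tolerated preparations, even if they are dimmer.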